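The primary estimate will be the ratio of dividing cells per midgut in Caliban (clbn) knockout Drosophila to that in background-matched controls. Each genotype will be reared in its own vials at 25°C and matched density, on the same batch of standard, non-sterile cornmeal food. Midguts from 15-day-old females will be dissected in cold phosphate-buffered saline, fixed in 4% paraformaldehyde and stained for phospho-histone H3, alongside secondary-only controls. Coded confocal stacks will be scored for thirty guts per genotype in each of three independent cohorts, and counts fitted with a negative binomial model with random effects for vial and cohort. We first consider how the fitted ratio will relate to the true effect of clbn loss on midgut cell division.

I first wonder whether separate vials could let something other than genotype track with genotype. Flies seed their food with their own bacteria, and gut bacteria stimulate stem cell division, so the two stocks could carry different communities. Random effects would absorb chance differences between vials, but not a difference passed down through one stock in every cohort. To mislead me, though, that difference would have to be independent of clbn, persistent, and comparable in effect to the knockout. These flies share a background, food batch and rearing conditions, and at 15 days they are short of the age when bacterial overgrowth and dysplasia usually become pronounced. I could imagine this colouring a small effect, but I have no particular reason to expect it to dominate. If losing clbn itself alters the flora, that is part of the effect I want to measure.

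Next I ask whether phospho-histone H3 counts the right thing. It marks cells in mitosis at fixation, so the count depends on both how often cells divide and how long mitosis lasts. A twofold excess with no extra divisions would require mitosis to take twice as long, and nothing given suggests such a delay. Endoreplicating enterocytes skip mitosis and should not inflate the count. Control guts may hold only a few positive cells each, but ninety guts per genotype should supply roughly a few hundred events, and the negative binomial model suits such uneven counts.

I therefore expect the fitted ratio to approximate the true effect of clbn loss on mitotic cells per midgut, within its confidence interval and with no predictable bias in either direction. It should be near one if clbn has no effect and above one if its loss increases division. I would proceed as planned and report it as the effect of whole-animal knockout in conventionally reared 15-day-old females.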